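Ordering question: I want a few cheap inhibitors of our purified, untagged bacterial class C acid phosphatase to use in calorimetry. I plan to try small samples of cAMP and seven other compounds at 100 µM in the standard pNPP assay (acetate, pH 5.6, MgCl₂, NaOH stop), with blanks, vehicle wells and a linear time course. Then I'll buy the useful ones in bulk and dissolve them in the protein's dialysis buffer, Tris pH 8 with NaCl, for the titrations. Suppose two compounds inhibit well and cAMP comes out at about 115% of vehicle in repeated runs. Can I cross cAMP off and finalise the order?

What would I normally make of 115%? Most people would call it an inactive compound plus noise. But it repeats, so I want a cause. Could it be colour or spontaneous pNPP hydrolysis? The blanks should remove those. Could it be substrate depletion? The linear time course argues against that. Could cAMP be supplying phosphate? That wouldn't matter directly, because the assay reads nitrophenol.

So could cAMP bind and still raise the rate? I think it could. Class C enzymes act on nucleotides and have a pocket for the base. They also work in two steps. Nitrophenol leaves first, and then the phosphorylated enzyme must be cleared. If clearance is limiting, a ligand in the vacated pocket could speed it up by helping water attack or by accepting the phosphate. A trace of adenosine in the sample might also act as an acceptor. Meanwhile, cAMP binding to free enzyme would compete with pNPP. A small net rise could hide both effects.

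Would that balance hold in the calorimeter? I have no reason to assume so. Moving from pH 5.6 to pH 8 changes the protonation of the active site and may change the limiting step. A mild activator could become an inhibitor. The titration also has no pNPP to compete with. And the dialysis buffer lists no magnesium, which this enzyme needs at its active site. The two good inhibitors could therefore bind quite differently there too.

Which reading fits better? I think a real interaction is more likely than inertness, though I am much less sure that cAMP will prove a useful inhibitor.

I wouldn't cross it off or finalise yet. First add MgCl₂ to the dialysis buffer. Then retest the small samples, including cAMP, in that exact buffer at several concentrations, with pNPP near or below its Km and more enzyme if needed. Buy whichever compounds inhibit there.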